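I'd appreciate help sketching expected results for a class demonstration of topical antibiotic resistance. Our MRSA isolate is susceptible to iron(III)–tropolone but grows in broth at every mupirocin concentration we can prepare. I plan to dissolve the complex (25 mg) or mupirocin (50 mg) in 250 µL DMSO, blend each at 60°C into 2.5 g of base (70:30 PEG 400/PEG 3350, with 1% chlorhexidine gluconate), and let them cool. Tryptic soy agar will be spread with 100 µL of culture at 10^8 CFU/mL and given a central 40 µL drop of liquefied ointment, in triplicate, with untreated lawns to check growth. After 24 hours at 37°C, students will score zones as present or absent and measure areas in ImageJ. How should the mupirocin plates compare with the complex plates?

A clear zone tells me only that something diffused into the agar and stopped growth, so I need to consider everything in the drop. Could the PEG and DMSO do it? Each drop contains roughly 4 µL of DMSO, which soon dilutes below inhibitory levels. Concentrated PEG may suppress growth osmotically beneath the drop, but staphylococci tolerate low water activity well, so I wouldn't expect a substantial halo from either.

The base also contains 1% chlorhexidine gluconate, however. That puts roughly 400 µg of a potent antiseptic on every treated plate, while MRSA is typically inhibited by a few micrograms per millilitre. Even spread throughout 25 mL of agar, it would average about 16 µg/mL. Chlorhexidine diffuses slowly and binds to agar, which limits the zone's width, but concentrations near the drop should be amply inhibitory. Mupirocin resistance offers no protection against it, and the modest chlorhexidine tolerance of some MRSA wouldn't be enough either.

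If I imagine leaving both drugs out, I still get a clear zone. The untreated lawns cannot reveal this because they receive no base. Students could therefore conclude that mupirocin works against this isolate, and a zone around the complex wouldn't demonstrate its activity either.

I expect zones on both sets of plates, so present-or-absent scoring will not separate them. The areas may be similar, or larger with the complex if it inhibits beyond the chlorhexidine's reach. For the demonstration, I would make the PEG base without chlorhexidine and include plates with base plus DMSO alone. The complex should then give a zone, while mupirocin and the vehicle give little or none. I would run it once before class, since roughly 2% mupirocin is concentrated enough to cause some local clearing even with a resistant isolate.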